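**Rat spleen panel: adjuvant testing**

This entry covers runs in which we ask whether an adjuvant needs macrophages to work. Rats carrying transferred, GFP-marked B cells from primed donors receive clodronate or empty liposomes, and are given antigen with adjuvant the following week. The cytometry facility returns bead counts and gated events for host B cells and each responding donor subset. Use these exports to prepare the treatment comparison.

1. Report total splenic B cells separately, because clodronate may deplete them, making every donor subset's count suggest failed priming. Evidence from mice is sparse and mixed, so check this in rats.
2. If totals fall, compare 100 × donor subset events ÷ total B cell events per rat, because this removes the shared loss.
3. Confirm that unimmunized recipients have similar donor frequencies under both treatments, because the calculation assumes donors follow the pool. If their absolute donor numbers match instead, keep counts, since dividing would flatter treated rats.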